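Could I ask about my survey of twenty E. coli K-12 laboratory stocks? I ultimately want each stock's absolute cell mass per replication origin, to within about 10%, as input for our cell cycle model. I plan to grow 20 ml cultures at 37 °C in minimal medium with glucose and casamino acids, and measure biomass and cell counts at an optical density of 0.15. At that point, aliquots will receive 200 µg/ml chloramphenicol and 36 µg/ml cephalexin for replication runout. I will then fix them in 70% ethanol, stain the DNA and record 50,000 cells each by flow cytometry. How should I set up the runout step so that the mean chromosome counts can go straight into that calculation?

I need the final chromosome count to equal the origin count at sampling. That requires initiation and division to stop promptly, and existing forks to finish.

Cephalexin may let deeply constricted cells divide, which I would expect to cause a modest downward bias. Stalled forks should reveal themselves as smeared peaks, and several hours should suffice for healthy ones. Counting noise hardly worries me with 50,000 cells.

Initiation is harder to dismiss. Chloramphenicol stops protein synthesis, but cells that already have enough initiator may still fire their origins. Those rounds could finish and give clean peaks with too many chromosomes. If doubling takes 30 minutes and initiation continues for five, the count rises by 2^(5/30) ≈ 1.12, and mass per origin falls to 1/1.12 ≈ 0.89 of its true value. Those timings are illustrative, but that would consume your whole tolerance, and the bias would not cancel in an absolute measurement.

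Rifampicin blocks the transcription needed late in initiation, so I expect a sharper cutoff, although labs comparing the two drugs have reported mixed results. Its entry is not instantaneous, though, and stocks may differ, so I would not trust its counts unverified either.

I would therefore replace chloramphenicol with 300 µg/ml rifampicin, added with 36 µg/ml cephalexin at the moment you sample biomass and cell number. Shake for four hours at 37 °C before fixing, and assign peaks against a standard of known chromosome number.

My one precaution is to validate the counts against drug-free aliquots stopped at that same moment. For each stock, mean genome equivalents per cell from calibrated cytometry, multiplied by origin sequencing coverage relative to the genome average, estimates origins without runout. Use the runout means directly only where the two agree within about 5%, and otherwise use the drug-free estimate. I am moderately confident that most stocks will pass, but would not assume all twenty will.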